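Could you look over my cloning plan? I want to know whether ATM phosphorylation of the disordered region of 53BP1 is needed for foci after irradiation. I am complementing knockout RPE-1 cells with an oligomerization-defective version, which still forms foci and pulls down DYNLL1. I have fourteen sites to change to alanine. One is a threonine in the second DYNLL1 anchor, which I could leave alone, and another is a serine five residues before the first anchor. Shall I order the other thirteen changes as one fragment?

Keep that serine as well as the threonine in your main construct. DYNLL1 holds a strand longer than its anchor, and alanine at that upstream position can loosen it. With oligomerization disabled, you have little reserve, so a binding defect could look like a need for ATM.

Protect both anchors, at least five residues ahead of each, and a little sequence beyond. Count doubtful sites as protected and mutate the remainder. Conservative replacements and changes to the neighbouring ATM-recognition residue are not automatically safe within these stretches.

Then order the serine mutant, the threonine mutant and the double separately, because their effects can accumulate. Make sure the threonine-only construct retains the serine. Score foci and DYNLL1 pull-down beside your parent and a mutant lacking both anchors, all oligomerization-defective. Take partial binding losses seriously.

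Run the pull-downs with and without irradiation. Unchanged binding favours direct damage to the binding site, although that contact is inferred, so check with unphosphorylated wild-type and mutant fragments. If your main construct forms foci, only the sites it lacks are shown to be dispensable.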